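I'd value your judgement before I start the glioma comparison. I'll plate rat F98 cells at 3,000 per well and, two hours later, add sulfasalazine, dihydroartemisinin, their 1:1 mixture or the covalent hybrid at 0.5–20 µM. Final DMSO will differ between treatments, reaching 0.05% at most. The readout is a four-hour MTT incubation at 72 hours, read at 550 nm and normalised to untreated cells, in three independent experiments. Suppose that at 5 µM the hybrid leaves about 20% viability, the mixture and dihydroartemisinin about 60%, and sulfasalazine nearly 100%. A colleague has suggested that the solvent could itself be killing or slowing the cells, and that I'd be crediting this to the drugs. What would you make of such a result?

Let me put the solvent in proportion. DMSO generally starts to affect cell lines at roughly 0.5–1% over a few days, and your maximum is ten to twenty times lower. At 5 µM, you may well be below even that maximum. The amounts differ between treatments and your reference wells have none, but for this to explain the result, a difference of at most 0.05% would have to cut the signal from 60% to 20%. That isn't credible for a robust line like F98. Sulfasalazine leaving nearly 100% also fits with a harmless vehicle.

So I would read the compounds at face value. Sulfasalazine does essentially nothing at this concentration, and the mixture performs like dihydroartemisinin alone. The hybrid leaves a third as much MTT signal as either, whether through killing, slower growth or reduced metabolism. Your full curves will give the shift in IC50.

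If the three experiments agree, the hybrid is clearly more active at 5 µM than either parent or their mixture, and DMSO doesn't account for it.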